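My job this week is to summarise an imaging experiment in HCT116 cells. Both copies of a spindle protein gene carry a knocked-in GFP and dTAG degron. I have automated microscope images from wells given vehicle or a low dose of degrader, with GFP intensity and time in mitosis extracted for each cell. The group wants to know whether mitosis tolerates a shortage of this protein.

These intensities come from a fusion protein made by a rebuilt locus, and the software scales them to vehicle wells of the same clone. Yet the insertion may have changed synthesis or turnover. If my cells begin at 2.5 times normal, dimming them to 40% creates no shortage whatever. I have no basis for guessing the real starting point.

So I need unedited HCT116 on the plate, and a readout other than GFP. I will treat parent and independent clones with vehicle or degrader in three biological replicates, stain with a validated antibody to the native protein, and compare cells at the same cell-cycle stage.

From normalised intensities, I will compute B = vehicle clone/vehicle parent, r = dosed clone/vehicle clone and the fraction of normal, W = B × r, each with error bars. GFP should give a similar r, and the degrader should leave the parent unaffected.

I will also time mitosis in all four groups over several divisions. Only if W is well below one have we tested a shortage. Otherwise we need stronger degradation.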